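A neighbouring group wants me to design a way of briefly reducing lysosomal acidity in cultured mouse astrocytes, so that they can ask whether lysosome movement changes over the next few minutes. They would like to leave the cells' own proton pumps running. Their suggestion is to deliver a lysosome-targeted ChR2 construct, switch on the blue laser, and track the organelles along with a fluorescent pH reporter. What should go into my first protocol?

I must establish which way pH moves in these astrocytes before interpreting any tracks, and I should start with lysosomal NpHR3.0. I will coexpress the mCherry-tagged chloride pump with lysosomal pHluorin, take a baseline, and stimulate at 594 nm for three minutes while imaging at 488 nm. Tag-only astrocytes will get exactly the same light. Extra brightening in the pump-expressing cells will mean that pH has risen.

My reason for passing over ChR2 comes from HEK293T cells. There, opening this proton-conducting channel makes lysosomes more acidic within minutes, provided that V-ATPase is working, and bafilomycin eliminates the effect. NpHR3.0 raises pH in those same cells without an inhibitor. Neither direction is assured in astrocytes, but following the group's suggestion could mean studying acidification while calling it the reverse.

These opsins also disturb lysosomal voltage and calcium, so I will not credit altered movement to pH alone. I will order NpHR3.0 and its tag-only partner, and begin tracking once the astrocytes show a rise.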